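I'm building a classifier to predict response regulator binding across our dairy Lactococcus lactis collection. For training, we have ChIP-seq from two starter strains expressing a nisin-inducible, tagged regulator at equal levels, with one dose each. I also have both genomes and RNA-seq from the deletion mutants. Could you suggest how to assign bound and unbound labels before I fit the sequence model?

Most people would label peaks as bound and everything else as unbound. That could give identical DNA opposite labels, because equally expressed regulator can differ about fivefold in phosphorylation between strains. False negatives can arise on either side, and the longer peak list need not come from the more active regulator.

Collect replicated ChIP-seq for both starters at a low nisin dose and one about four times higher, including untagged and uninduced samples. Verify the protein increase, and quantify shifted over total regulator on Phos-tag gels using cold, unheated extracts.

Under uniform thresholds, label sites as shared positives when each starter passes at either dose. Retain the dose information, since high induction shows only where binding is possible. Review each site's enrichment beside the phosphorylation measurements, handling promoters and other regions separately. Leave discordant sites unlabeled unless a DNA change explains them, and use your RNA-seq to mark likely regulation.

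Support for this approach is limited and varies by laboratory. Test your labels by seeing which peaks change in a kinase mutant of the more phosphorylated starter.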